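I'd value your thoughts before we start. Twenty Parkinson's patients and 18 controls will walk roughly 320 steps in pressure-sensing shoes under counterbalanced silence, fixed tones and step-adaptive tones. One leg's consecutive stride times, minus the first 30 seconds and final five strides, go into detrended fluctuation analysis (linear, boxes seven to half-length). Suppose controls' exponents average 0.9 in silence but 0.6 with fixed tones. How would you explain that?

I'd say the fixed tones are making your controls correct their timing against the beat, which removes much of the natural persistence in their stride times.

An exponent of 0.9 means that longer strides tend to cluster with longer ones, and shorter with shorter, so cadence wanders slowly over tens of strides. In silence, little opposes that wandering. With a fixed beat, a run of slightly long strides puts the foot progressively behind the tone, and the walker compensates. That suppresses the slow fluctuations, which are what the larger boxes measure, so the slope flattens. Tight synchronisation often takes it below 0.5, so a mean of 0.6 could reflect loose following, or a mixture of people who lock on and people who don't.

Could the 0.9 instead come from the distribution of stride times, say a skew or a few long strides, regardless of their order? For that to be true, the same values in random order would have to give nearly the same exponent. But uncorrelated values with finite variance scale at about 0.5 whatever their distribution, and simply widening or narrowing their spread shifts the log-log line without changing its slope. You'll have about 160 strides per leg, or roughly 130 after trimming. At that length an individual exponent might be off by roughly 0.1 to 0.15, but the mean of 18 people should be uncertain by only a few hundredths. Any small bias from the short series or box range applies to both conditions. So distribution shape can't plausibly supply either the 0.9 or a drop of 0.3.

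With order counterbalanced, I'd attribute the change to the tones. Your controls may look just as steady, but their timing is now being pulled back towards an external clock.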